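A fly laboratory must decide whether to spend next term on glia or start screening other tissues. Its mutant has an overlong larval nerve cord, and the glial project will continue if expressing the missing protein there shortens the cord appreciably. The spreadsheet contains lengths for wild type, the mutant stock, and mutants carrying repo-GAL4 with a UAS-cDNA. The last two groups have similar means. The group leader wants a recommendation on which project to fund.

Let M be the plain mutant mean. The driver disrupts repo and may itself change mutant cord length by an amount e, so driver-only mutants average D = M + e. Expression then removes a length r, giving the rescue mean R = M + e − r.

The spreadsheet supplies only R − M = e − r, which is zero whenever the effects cancel, however large they are. The funding decision depends on r, which equals D − R. Therefore, measure mutants carrying the same driver alone, and estimate D − R with its confidence interval before dropping glia.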